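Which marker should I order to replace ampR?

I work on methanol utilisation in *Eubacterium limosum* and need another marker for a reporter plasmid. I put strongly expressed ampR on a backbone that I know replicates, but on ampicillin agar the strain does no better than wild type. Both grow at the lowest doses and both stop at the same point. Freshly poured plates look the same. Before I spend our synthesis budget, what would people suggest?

Try your existing strain on carbenicillin first. In *E. limosum*, ampR can select on carbenicillin plates even when ampicillin plates show nothing. Compare it with wild type at 5, 10, 15, 20, 25 and 35 µg/ml, looking for growth of the marked strain alone. Your best bet is 20–25 µg/ml, whereas the usual 50–100 will probably stop both. Titrate both drugs in broth too, where ampR may protect against a few µg/ml of ampicillin. The evidence for these doses is thin, so check yours using fresh transformants, a no-DNA plate and colony PCR.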